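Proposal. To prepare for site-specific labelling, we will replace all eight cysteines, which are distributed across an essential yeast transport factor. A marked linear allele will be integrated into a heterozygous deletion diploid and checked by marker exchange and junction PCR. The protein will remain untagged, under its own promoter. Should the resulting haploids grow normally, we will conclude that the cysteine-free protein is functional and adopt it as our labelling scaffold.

Review. Readers may ask whether overexpression could mask a weakened protein, but expression from the native promoter and locus answers that. My concern is that the claim requires every one of several distant edits to persist in a cell that also contains the unedited text of the gene. Edits in that position are sometimes undone individually, probably by recombination or repair, and checks on the insertion's location won't register it.

Here the diploid's intact copy could give back a cysteine. If that residue is indispensable, complete mutants will die as spores, and the healthy haploids you collect will be those that regained it or were otherwise rescued. You would then certify a scaffold that doesn't work, or attribute label on a native cysteine to your engineered site.

The proposal should state that integration can lose substitutions even when the deletion is correctly replaced, and make its conclusion conditional on genotype. Amplify and sequence the whole gene from haploids of several independent transformants, confirming all eight replacements. Record tetrad viability, and where marked spores die, sequence the integrated allele in the diploid parent. If a cysteine keeps reappearing, don't assume that it is essential. Put the complete allele and its promoter on a centromeric plasmid, sporulate, and look for haploids with both plasmid and deletion. Sequence the allele once more, and judge their growth against the wild-type gene on the same vector.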